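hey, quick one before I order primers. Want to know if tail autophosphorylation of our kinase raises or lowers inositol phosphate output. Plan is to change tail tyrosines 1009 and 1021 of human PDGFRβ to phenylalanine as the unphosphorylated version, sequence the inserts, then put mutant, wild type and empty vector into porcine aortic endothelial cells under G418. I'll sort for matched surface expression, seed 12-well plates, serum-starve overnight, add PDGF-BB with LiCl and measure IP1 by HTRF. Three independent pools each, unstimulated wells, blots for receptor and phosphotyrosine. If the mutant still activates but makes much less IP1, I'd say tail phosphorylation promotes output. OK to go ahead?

The first thing I'd ask is whether phenylalanine fairly represents an unphosphorylated tyrosine at these positions. When PDGF-BB arrives, the receptors dimerize and phosphorylate each other, and phosphorylated 1021, with help from 1009, recruits PLCγ through its SH2 domains. That binding depends on the phosphate. Neither phenylalanine nor unmodified tyrosine supports it well, so the substitution removes the feature you want to test. Losing the hydroxyl could subtly affect tail structure, but these sites lie outside the activation loop, and you are checking that the mutant still activates.

Next I follow the cells through selection and starvation. Porcine aortic endothelial cells have little or no endogenous PDGF receptor, so a wild-type partner is unlikely to rescue the mutant, and empty vector would reveal any background response. Sorting addresses surface abundance, while independent pools and receptor blots guard against clonal quirks and major drift. Overnight starvation should leave the receptors quiet and available, which the unstimulated wells will help confirm.

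During stimulation, the receptor is internalized and IP3 disappears quickly, so a snapshot could mislead. With lithium present, though, IP1 accumulates and records output across the incubation, even after signalling fades. Site 1009 also recruits SHP2, so the double mutant cannot assign the effect to one site or partner, but your claim concerns their net effect. Total phosphotyrosine may fall somewhat simply because two sites are missing, and that alone would not indicate a damaged kinase.

I would go ahead as planned and order the primers. If the mutant is expressed comparably, still autophosphorylates in response to ligand and makes much less IP1, I would be quite confident that phosphorylation of these tail sites promotes inositol phosphate output. The risk that the substitution itself misleads you looks small.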